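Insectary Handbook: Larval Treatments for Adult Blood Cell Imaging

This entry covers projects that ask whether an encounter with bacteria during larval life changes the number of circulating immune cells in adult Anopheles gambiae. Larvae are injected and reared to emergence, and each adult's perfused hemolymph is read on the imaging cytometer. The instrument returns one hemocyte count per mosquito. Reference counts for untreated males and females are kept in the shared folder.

1. **Use live E. coli as the principal treatment.** This choice matters more than any imaging setting. Killing the cells avoids carryover but can also remove the adult effect, apparently because stimulation must continue through metamorphosis.
2. **Prepare a tetracycline-sensitive laboratory strain.** Grow it overnight at 37°C in LB, bring it to an OD600 near 5, and use it fresh to preserve viability.
3. **Deliver 69 nL to the mesothorax of early fourth instars.** Aim for 34,000 colony-forming units. Turbidity is an unreliable guide, so plate each suspension and adjust. Multiply colonies by the dilution factor and injected volume, then divide by plated volume in the same units.
4. **Set up four comparison groups.** Untouched larvae provide the baseline, and sterile LB measures injury. Culture held at 95°C for 10 minutes tests dead cells. Carboxylate-modified 1 µm microspheres, at 0.2% solids in PBS, test a lasting stimulus without infection.
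5. **Image hemolymph from unchallenged five-day-old adults.** Expect roughly half again as many cells after live treatment, with little change after LB or killed culture. Plate other unchallenged adults without antibiotic to detect surviving bacteria.
6. **Confirm function in cage mates.** Inject a similar dose of tetracycline-resistant E. coli, wait 24 hours, and plate individual homogenates on tetracycline to exclude carryover. If neither beads nor live cells lower loads, troubleshoot delivery first.
7. **Replicate independently at least three times.** Use at least ten adults per sex and treatment, and fit both factors with their interaction, since males have about half as many hemocytes.
8. **Word the conclusion carefully.** Surviving bacteria or raised counts before challenge indicate transstadial immune activation, because priming requires a return to baseline. Persistence remains an unproven explanation, so check whether your beads outperform killed cells. Extra hemocytes do not establish broad disease resistance.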